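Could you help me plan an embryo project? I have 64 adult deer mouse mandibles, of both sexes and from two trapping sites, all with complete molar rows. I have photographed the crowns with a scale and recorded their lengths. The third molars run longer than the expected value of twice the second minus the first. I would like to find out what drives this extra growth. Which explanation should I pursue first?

Most people would start looking for weaker inhibition of the third molar. That assumes the tooth is oversized, and so far you know only that it is long. The same teeth can exceed the inhibitory cascade prediction in length and fall below it in area, because a wide second molar raises the area prediction while a narrow third lowers the observed area. Neither measure is established as better. Reversal is documented in only one species, so check your own mice first.

1. Measure maximum mesiodistal length and buccolingual width on every crown, with replicates. Multiply them for area.

2. Compare sexes and sites before pooling. A size ratio with a coefficient of variation above about 15% is a rough warning of a mixed sample.

3. For each mouse, calculate D = (M3 − 2M2 + M1)/M1 once from lengths and once from areas, using identical specimens. Bootstrap the mice to obtain a 95% interval for each mean. Positive values mean larger than predicted.

4. For each measure, regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.

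5. If pooling leaves at least 40–50 rows, test these predictions for both measures, allowing for measurement error:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

6. State the direction of departure separately for length and area.

Let that last step decide the project. If both intervals lie above zero, you have an enlarged third molar to explain. Otherwise, examine the width ratios along the row before choosing a mechanism, because your embryo work may need to address crown shape.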